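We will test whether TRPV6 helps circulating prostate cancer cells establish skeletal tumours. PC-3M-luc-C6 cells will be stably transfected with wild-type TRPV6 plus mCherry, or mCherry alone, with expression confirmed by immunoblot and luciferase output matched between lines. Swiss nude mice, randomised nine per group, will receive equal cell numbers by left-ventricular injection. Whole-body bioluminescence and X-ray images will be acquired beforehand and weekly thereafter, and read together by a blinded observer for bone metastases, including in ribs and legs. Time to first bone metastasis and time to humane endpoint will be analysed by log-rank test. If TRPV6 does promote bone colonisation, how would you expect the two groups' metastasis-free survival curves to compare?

Let's start with what this assay needs from the cells. Left-ventricular injection with luciferase imaging and radiography works best for lines that survive in the arterial circulation, seed marrow in immunodeficient mice and destroy enough bone to show on a film. Prostate cancer in patients is often bone-forming, and several prostate lines colonise mouse bone poorly, so we should ask whether ours fits. PC-3 derivatives are aggressive, androgen-independent and predominantly osteolytic, so it does. We have also matched luciferase output, so neither group starts with a detection advantage.

Next we need the cells to reach the arteries. A misplaced injection can seed the heart, chest cavity or lungs, and that glow could be mistaken for a rib lesion. To reverse or manufacture a difference, though, we would need several such mistakes concentrated in one group. Randomisation makes that unlikely, and we are reading the light together with X-rays, while leg lesions are far from any thoracic spill. An image just after injection would identify failed deliveries, and ambiguous chest signals can be checked at necropsy. We should expect an occasional exclusion rather than a misleading curve.

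Could the parental line be so aggressive that we have no room to see acceleration? That would require nearly all controls to score positive at the first weekly scan or two. Small deposits can glow early, but convincing skeletal lesions generally develop over several weeks and vary between mice. Weekly imaging could blur a shift of a few days, but should resolve a substantial effect.

So, if TRPV6 promotes colonisation, we expect its metastasis-free survival curve to fall earlier and lie below the mCherry curve, with a shorter median time to first bone metastasis and a hazard ratio above one. The curves may eventually meet if most controls also develop lesions. Humane endpoints will probably come earlier too, although they also reflect soft-tissue disease.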